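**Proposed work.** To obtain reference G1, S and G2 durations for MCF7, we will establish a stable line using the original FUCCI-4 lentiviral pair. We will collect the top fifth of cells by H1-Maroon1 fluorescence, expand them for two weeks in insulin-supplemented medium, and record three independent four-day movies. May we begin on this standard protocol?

**Colleague's comments.** These values will be presented as native, yet they all come from cells chosen for carrying plenty of a probe that binds the apparatus under study. When a probe changes that apparatus, repetition only reproduces the change. Brain imaging offers a warning: heavy expression of a slow calcium indicator in the mouse dentate gyrus raises neuronal excitability and can cause seizures that early and final checks miss.

Here the probe is an extra linker histone and the apparatus is chromatin. There is some evidence that stable lentiviral H1-Maroon1 hinders U2OS proliferation, for reasons not established. I can only suspect the same in MCF7, but if it holds, your reference cycle would be too long.

I recommend revising before you start. Excise H1-Maroon1 before packaging and select each vector with its own antibiotic. Cdt1, SLBP and Geminin cover all three stages, and that design works in MCF7. Sort along the cycling trajectory at least 48 hours after splitting. Do not collect the cells highest in both Cdt1 and SLBP as G1, because in U2OS such cells are often quiescent or senescent, and the same may hold in MCF7. Compare growth with parental MCF7, and if you later need a chromatin marker, test it against the line that lacks it.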